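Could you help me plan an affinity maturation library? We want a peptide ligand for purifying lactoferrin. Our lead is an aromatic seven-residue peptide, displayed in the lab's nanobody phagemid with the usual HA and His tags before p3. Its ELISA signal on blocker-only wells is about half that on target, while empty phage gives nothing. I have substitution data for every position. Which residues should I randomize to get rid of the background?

First retest the unchanged lead with only three alanines between it and p3, deleting the tags and any amber codon. Aromatic peptides can become sticky in combination with long tagged linkers, which empty phage cannot reveal. Your library might otherwise sacrifice useful residues to fix a display artifact.

Titrate both constructs at equal virion concentrations on target and blocker-only wells, with both empty vectors. This check matters because the effect is thinly documented. If only background drops, build in the short vector, randomizing positions that tolerate substitution. If background persists, investigate plastic or blocker binding first.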